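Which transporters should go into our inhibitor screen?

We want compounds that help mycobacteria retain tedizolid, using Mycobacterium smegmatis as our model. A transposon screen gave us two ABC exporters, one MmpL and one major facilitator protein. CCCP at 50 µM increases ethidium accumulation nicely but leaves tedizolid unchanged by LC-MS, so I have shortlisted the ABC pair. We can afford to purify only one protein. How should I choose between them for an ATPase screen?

Put all four back on the shortlist before purifying anything. A CCCP dose that works on ethidium can leave a drug unchanged even when genetics implicates a pump from a proton-driven family. Your result means "no detectable CCCP effect" and does not favor ABC exporters.

The evidence for this is limited to one drug, transporter and species. Substrates may depend differently on the gradient, or dense cells and long incubations may weaken CCCP. Match your assay conditions, then choose the target this way.

1. Confirm that knocking down each hit sensitizes cells to tedizolid.
2. Induce CRISPR interference for 18–24 hours. Include a non-targeting guide and related transporters that were not hits.
3. Fix half of each culture for an hour in paraformaldehyde, using 4% for LC-MS or 2% for ethidium. This stops pumping but preserves gross envelope defects.
4. Check that CCCP raises ethidium only in live cells, while a known wall defect raises it in both halves.
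5. Give 20 µM tedizolid for four hours, wash twice in the cold, and run LC-MS. Calculate A = pellet signal / (initial medium signal × optical density), normalizing both signals to an internal standard.
6. Across biological replicates, calculate R = A(depleted)/A(undepleted) separately for each half, since fixation shifts the baseline. This is your key comparison. R above one only in live cells suggests efflux. An increase in both suggests leakiness, possibly with efflux too.
7. Check calcein AM accumulation, which losing a selective pump should leave unchanged.
8. Add back the guide-resistant gene with its operon partner, alongside a similarly expressed inactive mutant. Measure accumulation, because inactive protein can partly rescue growth.

Pursue a candidate whose effect is confined to live cells and reversed only by active protein, though this still does not prove direct transport. If it is proton-driven, an ATPase screen would be the wrong assay. Redundant pumps can hide a knockdown's effect, and failed controls or metabolism-dependent drug uptake or breakdown make the fixed comparison unreliable.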